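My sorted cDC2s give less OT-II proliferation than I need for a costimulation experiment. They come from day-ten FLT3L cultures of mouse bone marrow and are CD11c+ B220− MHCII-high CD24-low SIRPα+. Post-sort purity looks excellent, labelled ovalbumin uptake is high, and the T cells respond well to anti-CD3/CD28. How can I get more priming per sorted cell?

Best answer: Most people would raise the ovalbumin dose first, but that leaves the likely cause untouched. Perhaps half of what you are plating could be CD115+ CX3CR1+ precursors of the DC lineage. They load heavily with antigen while priming poorly, and your purity check cannot distinguish them.

Stain for both markers on ice and collect the CD115− CX3CR1− cells from your current gate. Include CD83 to tell mature cDC2s, which are positive, from immature ones. Then repeat your cell titration. Expect better priming per cell even though uptake falls.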